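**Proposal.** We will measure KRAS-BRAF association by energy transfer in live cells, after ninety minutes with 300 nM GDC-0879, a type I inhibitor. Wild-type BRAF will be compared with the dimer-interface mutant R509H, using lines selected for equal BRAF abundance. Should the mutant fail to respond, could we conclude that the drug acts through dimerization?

**Review.** Most readers would ask whether the mutant is poorly expressed, but your matched lines answer that. My concern is that the argument rests on one substitution having one consequence. Structural changes often disable several functions, and the intended one collects all the credit. A polymerase loop, for instance, can look essential merely because its deletion also takes out a DNA-contacting residue at its edge.

Your extra casualty is the drug's grip on BRAF, and lower occupancy would inflate the apparent need for dimers. R509H reduces type I affinity about four- to sevenfold, although type II affinity is unaffected, so a failed response alone would not support your conclusion.

Please add binding measurements on both purified kinase domains, for this and any further compound. Replace the single dose with a titration covering the shift, and monitor dimers alongside. Claim dependence only if dimers and response both vanish at comparable cellular occupancy.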